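Brightfield image analysis is meant to measure how much biofilm bacteria build. After viruses burst some cells, however, mutants unable to make biofilm matrix can still gather into dark clumps, which the software credits as biofilm.

Automated pollen scoring has a similar weakness. Stained blobs, probably expelled cytoplasm, enter the tally of viable grains and exaggerate viability in the varieties that carry them. Both methods accept whatever looks right.

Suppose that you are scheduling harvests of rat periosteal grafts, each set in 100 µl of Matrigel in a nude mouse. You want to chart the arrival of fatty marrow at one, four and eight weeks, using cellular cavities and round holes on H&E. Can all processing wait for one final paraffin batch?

These criteria are also purely visual, so mimics will pass. Vacuoles, probably leftover gel, correspond to the clumps and blobs even at eight weeks, while early inflammatory cells can pass for marrow. You could date fatty marrow too early, or record it where none develops. The size filters used for bacteria and pollen have no established equivalent here, so schedule tests of identity:

1. Freeze tissue at every harvest, because paraffin processing extracts lipid.
2. Run Oil Red O and perilipin beside identically processed fat.
3. Score perilipin-rimmed, lipid-supported vacuoles as adipocytes, and double negatives as non-adipocytic.
4. Call cavities marrow-like only once they show blood precursors, megakaryocytes and sinusoids, supported by progenitor flow cytometry on fresh tissue.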